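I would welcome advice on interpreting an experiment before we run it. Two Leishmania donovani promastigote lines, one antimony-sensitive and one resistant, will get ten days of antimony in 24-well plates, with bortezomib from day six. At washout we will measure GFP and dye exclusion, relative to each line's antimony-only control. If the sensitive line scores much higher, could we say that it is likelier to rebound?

You would be scoring the cells before they face the task that your claim is about. Defects can stay hidden until that task is attempted, which makes early scores too generous. Chromosomes in some plant repair mutants look whole at the first meiotic division and fall apart at the second, probably because sister copies hold the pieces together until then.

Your cells' unmet task is to multiply again. Neither a tight membrane nor leftover GFP tests it, so you could credit the sensitive line with a rebound that seldom comes.

Indeed, on this regimen an arrested sensitive line can stain well yet mostly fail to regrow, while a resistant line with barely detectable survivors repopulates its cultures. The reason for this reversal is unknown, so don't assume that your apparent survivors just need time.

Record absolute counts, since your ratios conceal differences between the controls. Then follow independent washed cultures of each line and schedule, including antimony alone, looking weekly for motile, multiplying cells. Passage the positives, keep the negatives beyond five weeks, and base your claim on the fraction regrown by a stated day, with a binomial interval.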